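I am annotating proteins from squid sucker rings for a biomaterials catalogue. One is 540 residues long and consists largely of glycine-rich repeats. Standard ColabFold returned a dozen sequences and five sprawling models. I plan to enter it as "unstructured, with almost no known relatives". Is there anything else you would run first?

Yes, rerun the search with Jackhmmer. ColabFold's MMseqs2 can leave repeats almost unaligned, which could explain both the few hits and the coil. Count non-gap sequences per residue, search the unmasked protein against UniRef90, small BFD and MGnify, merge the hits, and count again. You may gain hundreds of times more sequences. If the repeats gain depth, predict five new models from that alignment. Should one fold recur, list it as an alignment-dependent candidate needing diffraction or NMR support, since this remedy is little tested and hits may share only composition.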